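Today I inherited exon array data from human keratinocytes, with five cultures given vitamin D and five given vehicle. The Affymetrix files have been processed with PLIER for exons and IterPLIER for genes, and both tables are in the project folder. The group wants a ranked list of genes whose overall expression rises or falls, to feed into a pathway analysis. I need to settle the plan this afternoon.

The requested list concerns whole genes, so nothing will be subtracted from an exon estimate. That matters, because this pair of tables would worry me in a splicing project. IterPLIER gene changes tend to be larger than PLIER exon changes, and taking one from the other makes exons look skipped in induced genes and included in repressed ones. For that job I would summarize both levels with RMA and check that the splicing index did not follow gene fold change.

Here the mismatch never enters the calculation. Treated and control cultures are compared using the same gene estimator, and IterPLIER and RMA perform similarly for detecting differential expression. I have no reason to reprocess anything.

I will use the IterPLIER table, make sure it is on the log2 scale, and inspect the arrays for outliers and batch effects. Then I will drop unexpressed genes, run a moderated t-test between the groups and control the false discovery rate. The ranked genes can go straight into the pathway analysis, and the exon table can stay in its folder.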